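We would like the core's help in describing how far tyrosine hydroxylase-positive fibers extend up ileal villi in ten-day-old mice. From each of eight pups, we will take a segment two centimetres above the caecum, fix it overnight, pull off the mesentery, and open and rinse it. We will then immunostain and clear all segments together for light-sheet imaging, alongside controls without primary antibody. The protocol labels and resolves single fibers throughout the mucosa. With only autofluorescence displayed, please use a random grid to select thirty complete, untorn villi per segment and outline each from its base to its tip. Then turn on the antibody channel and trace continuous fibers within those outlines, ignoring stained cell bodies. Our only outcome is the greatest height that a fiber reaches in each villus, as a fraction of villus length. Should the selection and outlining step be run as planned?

A measure of fiber height is vulnerable to the way villi are chosen, since an observer who can see the staining may favour richly innervated villi or draw the tip where a fiber ends. Here the grid picks the villi, and the outlines are fixed before the antibody channel appears. Neither the sample nor the denominator can readily be steered by the result.

The restriction to complete, untorn villi needs more thought, because an exclusion can bias even a blind selection. Would damage be related to how far the fibers reach? Pulling off the mesentery severs sympathetic nerves where they enter the gut, but the tissue has already been fixed overnight. The fibers inside the villi are cross-linked in place and cannot degenerate or retract, and the traction falls mainly on the outer wall. Opening and rinsing will damage villi along the cut and perhaps a few of the tallest elsewhere. For that to shift the result appreciably, losses would have to be common and the lost villi would have to differ in fractional reach. Nothing described suggests either, whereas including villi without tips would inflate the fraction directly.

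The outlines could also shorten a trace if they excluded part of its path. However, villus nerve fibers run in the connective tissue core, well inside an outline drawn around the whole villus. Fading signal could make a fiber seem to stop early, and controls without primary antibody would not reveal that, but the protocol is stated to label and resolve single fibers throughout the mucosa. Requiring continuity and ignoring cell bodies keeps an isolated stained cell near the tip from being counted as a nerve ending.

Some imprecision will remain in placing the base, since crypts are still shallow at ten days. It should be small relative to villus length and is incurred without sight of the fibers. Thirty villi from each of eight pups should therefore describe this region with good reliability, and the selection and outlining step should be run as written.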